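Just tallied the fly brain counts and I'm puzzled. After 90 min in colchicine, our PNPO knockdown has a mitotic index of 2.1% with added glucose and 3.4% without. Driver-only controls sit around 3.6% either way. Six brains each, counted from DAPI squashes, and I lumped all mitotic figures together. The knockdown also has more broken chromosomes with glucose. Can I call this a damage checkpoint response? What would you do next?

Not yet. A damage checkpoint is a reasonable hypothesis, but the index after 90 minutes in colchicine depends both on how many cells enter mitosis and on how well they stay arrested. Your drop could reflect a G2 delay, slower cycling or cell death from metabolic stress, or cells escaping the arrest. Escape is worth checking because glucose makes some spindles resist colchicine in pyridoxal kinase mutants. PNPO knockdown also lowers pyridoxal phosphate, though it may not behave the same way.

Start with the slides you have. Code them and rescore prophases, scattered metaphases, aligned plates, anaphases and polyploid figures separately. Anaphases or tight plates mainly in the glucose-treated knockdown would mean the colchicine block is incomplete there, while excess polyploid figures would suggest slippage. If all groups are cleanly arrested, reduced entry is more likely. Also plot each brain separately and test the genotype by glucose interaction with brains as the replicates, since one or two poor squashes can move a mean of six.

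Next I'd repeat all four groups with 0, 45 and 90 minutes of colchicine, keeping total glucose exposure constant and using eight to ten brains each across three days. Stain for phospho-histone H3 so that counts don't depend on chromosome shape, and for tubulin. If spindles survive colchicine, try 1.7 mM tyrosine throughout the incubation in all groups, which partly restores arrest in the kinase mutants. Slower accumulation with a clean arrest supports reduced entry. In parallel brains, γH2Av will report damage, a short EdU pulse will show whether replication has fallen, and cleaved Dcp-1 will reveal apoptosis.

The deciding experiment is to weaken the checkpoint by adding a mei-41 (ATR) or grp (Chk1) mutation or RNAi. If the checkpoint is responsible, the glucose-dependent drop should shrink, probably with more broken metaphases. Include the checkpoint-deficient genotype alone, with and without glucose, and balance any second UAS construct with a neutral one so that GAL4 dilution doesn't mimic rescue. Caffeine is a quicker pilot while the crosses grow, but is less specific.

For now, you can report that glucose is associated with more chromosome breakage and a lower mitotic index in colchicine-treated knockdown brains.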